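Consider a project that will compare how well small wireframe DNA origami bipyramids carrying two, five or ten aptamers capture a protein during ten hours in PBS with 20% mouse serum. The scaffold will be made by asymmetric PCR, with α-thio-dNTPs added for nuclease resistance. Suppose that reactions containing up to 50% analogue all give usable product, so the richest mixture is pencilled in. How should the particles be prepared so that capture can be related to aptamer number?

Aptamer number means little once the frame has come apart, so the scaffold must be settled first. At 35% analogue or more, small wireframes can fold less efficiently and survive serum less well than at 20%, even though PCR still works. Misfolding probably explains the poorer survival, but weaker particles may instead be separating in low magnesium.

Replace 20% of each of the four dNTPs with its α-thio analogue, gel-purify the scaffold, and anneal it with the usual tenfold staple excess. This can roughly double the fraction intact at ten hours relative to an unmodified scaffold. Nearly half may still be lost, so the capture signal may include fragments.

The best level can shift with the design. Compare folding at 0%, 20% and 35% on a gel, then measure the intact band in replicates held for ten hours in serum and in matched nuclease-free buffer. Go higher only if both folding and survival justify it. Otherwise, build all three variants at 20%, and check that they survive similarly before attributing differences in capture to aptamer number.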